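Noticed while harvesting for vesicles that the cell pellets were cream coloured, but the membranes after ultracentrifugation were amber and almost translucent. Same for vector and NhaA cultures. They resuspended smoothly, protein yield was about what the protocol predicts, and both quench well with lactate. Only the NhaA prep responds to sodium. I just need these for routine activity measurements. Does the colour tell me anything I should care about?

No, that is how good E. coli membranes normally look. The amber colour comes mainly from respiratory chain components, including cytochromes and flavoproteins, which become concentrated when you pellet the membranes. Whole cells look cream and opaque because they scatter much more light than tightly packed small vesicles.

Your controls tell you what matters. Lactate quenching shows that both preps respire and hold a pH gradient, and the sodium response in only the NhaA prep is exactly what you want. Go ahead with your measurements. Snap-freeze the rest in single-use aliquots and keep them at -80 °C, since repeated thawing weakens the quench.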